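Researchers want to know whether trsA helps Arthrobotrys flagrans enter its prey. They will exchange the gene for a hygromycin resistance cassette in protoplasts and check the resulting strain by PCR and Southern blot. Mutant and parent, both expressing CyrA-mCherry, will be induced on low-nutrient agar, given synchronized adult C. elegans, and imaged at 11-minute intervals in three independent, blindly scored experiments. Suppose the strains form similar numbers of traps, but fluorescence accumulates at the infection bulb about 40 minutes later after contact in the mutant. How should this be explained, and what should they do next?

The signal appears when an infection bulb has formed beneath the cuticle and enough mature CyrA-mCherry has collected there to be seen. It therefore times penetration plus a reporter lag. If trsA played no part in this sequence, both strains should light up at about the same time after contact. Similar trap numbers and timing from contact make poorer trap formation an unlikely explanation, and 40 minutes spans between three and four frames, too much to attribute to the imaging interval.

One alternative is that the mutant enters on time but makes or delivers the reporter more slowly, so that it crosses the detection threshold late. Fluorophore maturation should be the same in both strains, and worm autofluorescence should not differ with fungal genotype. A substantial difference in expression or secretion would be needed, and nothing described suggests one. Comparing the rise and final brightness of the signal, and noting when the bulb appears in transmitted light, would check this cheaply.

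Another possibility is that protoplasting or transformation introduced an unrelated change. PCR and a Southern blot can establish correct replacement and exclude extra cassette copies, but they miss point mutations and effects on neighbouring genes. Such a change would have to slow infection while sparing trap formation. That is possible, but considerably less likely than an effect of the deleted gene itself.

The likeliest explanation is that TrsA promotes timely entry and establishment of the infection bulb, but is not essential, since the mutant still gets in. The next step is to reintroduce trsA under its own promoter and repeat the time course with parent, mutant and complemented strain, recording bulb appearance alongside fluorescence. Restoration of parental timing is expected and would tie the delay to trsA, although it would not by itself show that the protein acts directly on the cuticle.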